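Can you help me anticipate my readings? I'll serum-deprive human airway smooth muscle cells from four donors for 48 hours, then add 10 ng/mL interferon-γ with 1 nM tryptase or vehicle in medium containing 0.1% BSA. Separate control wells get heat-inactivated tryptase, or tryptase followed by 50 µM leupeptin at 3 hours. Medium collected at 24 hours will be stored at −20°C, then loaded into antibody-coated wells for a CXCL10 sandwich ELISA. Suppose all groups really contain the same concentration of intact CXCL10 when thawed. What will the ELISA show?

The first thing I wonder is whether tryptase goes on working after the medium reaches the plate. If it stripped the capture antibody, the active-enzyme wells would read low while the heated and leupeptin controls read normally, convincingly imitating CXCL10 loss. But it would have to disable a substantial share of the antibody within an incubation of a couple of hours. I start with only 1 nM enzyme, which has spent a day at 37°C, been frozen and thawed, and may be diluted further. Tryptase loses activity unless heparin stabilizes it, and its active sites face a narrow central pore that largely excludes big folded proteins such as IgG. An immobilized antibody is an especially poor substrate, so I don't expect appreciable damage.

Could surviving enzyme cut CXCL10 itself during that incubation? A small chemokine is a more plausible substrate. However, I am told that intact CXCL10 is equal after 24 hours of exposure in warm medium. Enzyme that left no difference under those conditions is unlikely to create a large one in a much shorter assay step.

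Then I consider what else travels with the samples. Leupeptin inhibits proteases but should not disturb antibody binding, and it is washed away before the detection enzyme arrives. Heated tryptase adds a trivial amount of protein beside 0.1% BSA. Any stabilizing heparin could bind CXCL10, but it should be dilute and shared with a matched vehicle. The BSA limits adsorption to plastic in every group, and any storage losses are already covered by the equality at thawing.

I expect the ELISA to show essentially the same CXCL10 concentration for vehicle, active tryptase, heat-inactivated tryptase and tryptase plus leupeptin, within ordinary assay scatter, once the samples are diluted into the standard range. Carried-over tryptase should not produce a false decrease.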